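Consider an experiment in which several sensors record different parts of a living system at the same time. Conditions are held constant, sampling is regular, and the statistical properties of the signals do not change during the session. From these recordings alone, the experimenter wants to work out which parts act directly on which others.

Each channel's present value arises from noise and the past of its drivers, through functions that need not be linear.

Suppose first that they are linear, so x(t) = Σ_m A_m x(t−m) + e(t). Fit this model, selecting the order by the Bayesian information criterion. Fourier transformation at sampling rate fs gives A(f) = I − Σ_m A_m exp(−2πifm/fs). An off-diagonal entry vanishes when the corresponding link is absent. Normalising yields partial directed coherence (PDC) from j to i, |A_ij(f)|²/Σ_k|A_kj(f)|², which is tested against 100 or more phase-randomised surrogates.

Now let a few drivers act through their squares. No coefficient represents those inputs, but other channels may carry traces of them and acquire weight as stand-ins. Randomising phases removes these relationships too, so the false weights exceed the surrogate threshold. This plausibly explains why PDC can become dense and wrong far beyond the nonlinear links.

We therefore need a criterion without a fixed functional form, such as mutual information, MI. List lagged variables out to the longest plausible delay. For each target, select the one adding the most conditional information about its future, estimated by nearest neighbours, and repeat until the gain is insignificant. A driver's share is

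MI(future; its selected lags | other selected lags)/MI(future; all selected lags).

This is partial mutual information on mixed embedding (PMIME), and any nonzero share marks a link.

Compare the two networks' edges and densities. When PDC is much denser and strongly at odds with PMIME, suspect nonlinearity and distrust PDC throughout. Disagreement is not proof, because PMIME can fail on band-limited coupling. Use PDC for linear stochastic systems, prefer PMIME for nonlinear ones, and leave nonlinear, band-limited cases unresolved.

Support is narrow and inconsistent across laboratories, and real networks can be dense. Finish by generating about 100 realisations of known linear, quadratic and band-limited networks with your data's length and spectra. Tally detections for every edge, expecting absent ones no more often than roughly your significance level.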